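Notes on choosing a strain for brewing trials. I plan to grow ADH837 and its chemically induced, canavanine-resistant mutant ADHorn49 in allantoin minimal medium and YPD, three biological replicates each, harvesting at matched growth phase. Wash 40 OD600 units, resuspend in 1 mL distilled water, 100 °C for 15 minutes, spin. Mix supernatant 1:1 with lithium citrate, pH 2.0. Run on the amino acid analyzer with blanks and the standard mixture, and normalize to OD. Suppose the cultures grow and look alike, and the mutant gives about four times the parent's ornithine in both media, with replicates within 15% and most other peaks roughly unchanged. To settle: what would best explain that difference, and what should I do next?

Let's start with what could multiply one peak by four. If the mutant gave more biomass per OD unit, or released its contents more readily on boiling, we would see most amino acids rise together. They stay put, and the cultures look alike at matched phase, so neither effect comes close.

Could we be making ornithine during extraction? Arginase might act briefly as the cells warm, but boiling soon inactivates it, and fifteen minutes in hot water hydrolyses very little arginine. We would need substantial conversion in just one strain, reproducibly in both media, which is unlikely. A coeluting compound is similarly unconvincing, since lithium-based separation normally resolves ornithine well and we have standards to check its position.

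Now we add the selection. Canavanine is an arginine analogue, so resistance can come from reduced uptake or increased arginine pathway activity. Losing the Can1 permease alone would hardly explain extra ornithine in allantoin medium, where there is no arginine to import. Accumulation there and in rich YPD fits a pathway that has lost some of its regulation.

Our best reading is a real, roughly fourfold increase in intracellular ornithine, most likely from weakened arginine feedback on N-acetylglutamate kinase or synthase. We should sequence ARG5,6 and ARG2 against the parent, turning to ARG3, CAR2 and the arginine regulators if those are unchanged, and introduce any candidate allele into the parent to establish cause. Meanwhile, we can take ADHorn49 into small wort fermentations beside ADH837, comparing attenuation, flavour and ornithine in the finished beer.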